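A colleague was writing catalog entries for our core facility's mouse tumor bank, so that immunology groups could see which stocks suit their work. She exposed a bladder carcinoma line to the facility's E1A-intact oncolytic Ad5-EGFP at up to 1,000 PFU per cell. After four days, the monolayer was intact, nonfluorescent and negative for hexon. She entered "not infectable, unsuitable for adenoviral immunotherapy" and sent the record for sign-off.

The record should wait, because it claims more than she measured. Human adenovirus can enter a mouse cell, express E1A and go no further. Such cells can look untouched while displaying more MHC I and CD80, and their tumors may respond to treatment. Her label could steer every future user away from a useful model.

The missing test is an E1A Western blot at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell. It needs a permissive human line and an immediately washed carryover control. Newly made E1A keeps the stock listed as a candidate. Exclusion is justified only when the highest dose yields no E1A despite a working positive control.

If E1A appears, she should stain live cells for MHC I and CD80 at about 100 PFU per cell, ignoring EGFP when gating. The value to report is treated divided by mock median fluorescence, each background-subtracted, across three independent experiments. The entry should also say that oncolysis was not detected and that efficacy needs testing in mice, since this behavior is documented for only one line and backbone.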